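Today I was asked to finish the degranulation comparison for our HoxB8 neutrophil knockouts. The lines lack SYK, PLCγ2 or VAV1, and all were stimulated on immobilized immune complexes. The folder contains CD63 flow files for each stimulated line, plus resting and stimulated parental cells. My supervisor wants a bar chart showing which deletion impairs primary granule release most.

These files tell me how much CD63 is on the surface, but my chart is meant to show what left the cell. Since CD63 has other routes to the membrane, one knockout might retain half its signal with no myeloperoxidase (MPO) release at all, while another loses both. That could swap my bars. There is too little evidence to predict the gap for each gene, so I have to measure cargo.

I also lack resting knockouts. Losing SYK or PLCγ2 can lower CD63 before stimulation, and subtracting the parental baseline would exaggerate the defect.

After a pilot to check the MPO window, I'll plate equal numbers of every line with and without immune complexes. Supernatants will go to MPO ELISA, and cells to viability, Ly6G and CD63 staining. Unhealthy lines are out because they leak enzyme.

For both assays, my score will be 100 × [1 − (knockout stimulated − knockout resting) / (parental stimulated − parental resting)], calculated per experiment. MPO scores averaged over at least three independent differentiations will set the order. A second panel will show CD63 inhibition, resting levels and fold rises.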